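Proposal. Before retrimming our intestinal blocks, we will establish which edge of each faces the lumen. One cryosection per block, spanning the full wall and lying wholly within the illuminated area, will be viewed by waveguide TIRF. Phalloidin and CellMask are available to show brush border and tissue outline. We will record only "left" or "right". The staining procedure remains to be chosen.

Review. A partial view could mislead, but the whole wall will be visible. I also considered whether the stains can share a section, since labels in combination may leave deposits that stand out in surface imaging. These two do produce bright spots on waveguides, for unknown reasons, and anyone quantifying actin should separate them.

Your answer, however, rests on a continuous brush border lining the villi. Scattered dots cannot move that to the opposite side of the wall, and anatomically plausible actin stays interpretable after co-staining. Put both on the one section, with phalloidin at about 1:100 and CellMask at 1:2,000 in PBS for 15 minutes. Wash twice for 5 minutes, mount, and note the luminal side.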